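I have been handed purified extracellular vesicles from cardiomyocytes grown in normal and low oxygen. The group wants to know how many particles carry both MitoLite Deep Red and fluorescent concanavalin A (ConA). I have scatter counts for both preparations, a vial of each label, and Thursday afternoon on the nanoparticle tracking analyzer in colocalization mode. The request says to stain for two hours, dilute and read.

What catches my eye is that MitoLite will share a tube with ConA. Their targets differ, yet adding them together can nearly erase MitoLite detection, taking the double positives with it. I could mistake that for biology. MitoLite must go in first, and I must check both channels against single stains.

I will titrate each label alone, looking for a concentration below saturation that gives no particles in a dye-only blank. Then I will add 1 µL of MitoLite working solution to 10 µL of vesicles at about 1 × 10¹⁰ particles/mL in PBS. After an hour in the dark at room temperature, I will add 1 µL of ConA without washing. At about two hours in total, I will dilute to 1 mL with PBS and record scatter and both colors. That first hour is only a starting guess, and the mechanism of the interference is unproven.

Before comparing oxygen conditions, I need one preparation split five ways: unstained, MitoLite only, ConA only, both together and both in sequence. Volumes, concentrations and each dye's exposure time should match as closely as possible. For each channel, the positive fraction is fluorescent concentration divided by scatter concentration. Retention is the dual-stained fraction divided by the single-stained fraction.

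Even in sequence, I might lose up to about a third of the MitoLite positives. If my loss exceeds replicate variation, I will lengthen the first incubation or reduce ConA. Larger sizes and lower scatter counts than in the unstained tube would suggest aggregation.

I will also treat a stained aliquot with 0.5% NP-40 for 30 minutes before dilution. Colocalization should vanish, although ConA signal may persist. ConA binds glycans, so it proves neither vesicle identity nor endoplasmic reticulum origin. Finally, I will report double positives as a share of each channel separately, since those totals can differ severalfold.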